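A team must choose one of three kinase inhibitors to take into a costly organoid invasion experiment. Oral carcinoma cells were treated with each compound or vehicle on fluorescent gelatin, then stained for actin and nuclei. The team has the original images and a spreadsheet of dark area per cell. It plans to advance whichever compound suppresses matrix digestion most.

1. How do the dark areas behind these numbers form?

Fluorescence disappears where proteases digest gelatin, and also where cells wrench it from the glass. A compound that alters adhesion or contraction can cause tearing even when vehicle coverslips look perfect. Since modest tears can outweigh digestion, the best inhibitor could rank last.

2. What must happen before the compounds are ranked?

Someone blind to treatment should review raw gelatin and actin for every compound. Abrupt gaps beside bright, gathered gelatin are scored as tears, while spots lacking bright margins are scored as digestion. Tears and folds are left out of the background and the degradation mask. Only then is a shared threshold applied, and digested area divided by nuclei from the same accepted regions.

3. When can the ranking support a decision?

The team should first report torn area and excluded cell fractions, and compare rankings with and without exclusion across experiments, since exclusion may discard the most responsive cells. A compound with inseparable gaps stays unranked. Appearance is an unproven guide, so doubtful cases need a repeat with the metalloprotease blocker GM6001, under which tears should persist and digestion should fade.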